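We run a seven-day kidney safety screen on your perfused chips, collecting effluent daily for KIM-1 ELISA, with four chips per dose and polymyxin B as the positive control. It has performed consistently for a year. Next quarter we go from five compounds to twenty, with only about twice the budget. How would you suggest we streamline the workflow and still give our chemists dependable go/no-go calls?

I'd halve the cost per compound with fewer doses and ELISA wells, keeping seven days and four replicates, but stop calling go on KIM-1 alone. It must be expressed and shed, and some compounds kill cells without raising it, even when polymyxin B does. How often is unknown, so restest a few past go compounds with a viability stain.

1. Reanalyse past runs using only two doses and days 3, 5 and 7. Adopt that design if the calls hold, especially the borderline ones.
2. Screen at roughly 3 and 30 times the projected unbound Cmax, solubility permitting. Without exposure estimates, use two fixed concentrations per chemical series.
3. Run four batches of five compounds, sharing vehicle and polymyxin B controls within each. That is 48 chips per batch.
4. Keep collecting daily, but freeze the other days' effluent at minus 80°C for resolving unclear results. Finish every chip with calcein AM, ethidium homodimer-1 and Hoechst, counting dead cells and nuclei in at least three random regions.
5. Fix thresholds beforehand from vehicle variation. Call go when both readouts are clean at both doses and LC-MS/MS of inlet and effluent confirms exposure, since compounds can stick to plastic. Call no-go for injury on either readout at the lower dose, and retest anything else with a full dose range. Reserve about 15% of the budget for this.

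If chips still cost too much, first rank compounds in a 96-well ATP assay with the same cells. Use it only to remove clearly toxic ones, since short static assays can miss slow or transporter-dependent injury, and require a chip result for every go.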